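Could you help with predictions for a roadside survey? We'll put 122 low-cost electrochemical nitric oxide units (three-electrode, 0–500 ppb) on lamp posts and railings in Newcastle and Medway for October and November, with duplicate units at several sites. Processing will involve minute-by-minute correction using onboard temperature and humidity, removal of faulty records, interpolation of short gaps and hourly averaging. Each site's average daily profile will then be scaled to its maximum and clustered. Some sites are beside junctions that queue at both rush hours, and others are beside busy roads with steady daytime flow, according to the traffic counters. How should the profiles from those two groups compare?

Let's start with what the sensors have to resolve. Electrochemical cells are most comfortable at high concentrations in stable conditions, and a three-electrode unit has no auxiliary electrode to track its baseline. Outdoors, temperature and humidity errors follow a daily cycle, so averaging won't remove them all. To change our answer, though, the error left after correction would have to rival the traffic pattern. Beside busy roads we expect daily swings of roughly tens of ppb to over a hundred, while autumn temperatures in England typically move only about five degrees through the day. Residuals of roughly a few to ten ppb could distort a quiet site, but are unlikely to create or erase rush-hour peaks here. Scaling also removes constant gain differences, although offsets remain. Duplicates will expose individual drift, and a spell beside a reference analyser would check shared bias.

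Next we should ask whether the atmosphere could give both groups the same shape. Weak mixing in the morning and after sunset raises concentrations, while midday mixing dilutes nitric oxide and brings in ozone that consumes it. So steady traffic won't give us a perfectly flat top. But we are measuring fresh exhaust within metres of its source, in a season of modest daytime convection, and queues add repeated acceleration and idling at specific hours. Weather should soften the contrast without removing it. We should use local clock time so that the October clock change doesn't smear the peaks.

We therefore expect the queuing junctions to show two distinct peaks, around 07:00 to 09:00 and 16:00 to 18:00, with a midday trough and often a stronger morning peak. The steady-flow roads should show a broad daytime plateau, perhaps with a morning shoulder and a shallow dip, falling away overnight. Clustering should largely separate them, most clearly on weekdays, with some overlap. Because each profile is scaled to its maximum, the clusters will describe timing and won't tell us which sites are more polluted.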